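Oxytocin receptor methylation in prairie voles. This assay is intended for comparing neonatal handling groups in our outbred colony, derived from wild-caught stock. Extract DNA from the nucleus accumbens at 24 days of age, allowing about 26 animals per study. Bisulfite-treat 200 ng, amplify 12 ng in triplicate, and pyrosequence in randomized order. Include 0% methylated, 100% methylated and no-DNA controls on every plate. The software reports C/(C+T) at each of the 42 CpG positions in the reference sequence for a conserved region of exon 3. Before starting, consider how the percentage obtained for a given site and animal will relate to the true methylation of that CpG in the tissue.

I start with what the instrument sees. Bisulfite turns unmethylated C into a base read as T, so C/(C+T) measures methylation provided the animal really has a CpG at that position. These voles are outbred from wild stock, and CpGs are mutation hotspots. Conservation of the exon offers only partial protection, since synonymous changes are tolerated. Across 42 sites and about 26 animals, I would expect some polymorphic CpGs.

A genomic C-to-T variant is indistinguishable from a converted, unmethylated C. If intact copies are 60% methylated, an animal with two reads 60%, a heterozygote about 30%, and a variant homozygote near zero. A G-to-A change also abolishes the CpG, though it may disturb the pyrogram enough to be flagged. These shifts could easily exceed a handling effect, especially if littermates share both alleles and treatment. The plate controls and triplicates would all look fine.

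I also consider hydroxymethylcytosine, which is appreciable in brain and likewise resists conversion. The readout includes it, which matters for claims specifically about 5-methylcytosine, although the combined measure remains usable. Template sampling worries me less: 12 ng represents roughly 4,000 genome copies, so even with heavy bisulfite damage, the noise should be a few percentage points.

So I expect the percentage to approximate methylation plus hydroxymethylation, averaged over the tissue's cells, only where both alleles retain the CpG. At polymorphic sites it will partly report genotype, giving about half the intact allele's level in heterozygotes and near zero in variant homozygotes. Before comparing handling groups, I would sequence this region, including the primer sites, from each animal's unconverted DNA, then exclude polymorphic CpGs or analyse them by genotype.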